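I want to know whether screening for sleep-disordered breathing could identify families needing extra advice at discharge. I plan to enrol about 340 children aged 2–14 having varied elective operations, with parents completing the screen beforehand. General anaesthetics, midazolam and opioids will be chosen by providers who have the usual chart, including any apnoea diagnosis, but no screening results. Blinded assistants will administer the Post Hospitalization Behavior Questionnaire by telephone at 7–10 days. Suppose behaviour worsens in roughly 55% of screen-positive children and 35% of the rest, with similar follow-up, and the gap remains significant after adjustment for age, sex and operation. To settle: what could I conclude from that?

Let's start with the decision we want to make, which is who should get extra advice. For that, the screen needs to predict behaviour under ordinary care.

Could unstandardised anaesthesia mislead us? Providers can't see the screen, but they can see an apnoea diagnosis, so some screen-positive children may get less midazolam or opioid. To create a 20-point gap, prescribing would have to differ sharply and have a large effect lasting a week. Even a 30-point difference in use of a drug that shifts risk by 15 points gives only about five points. Besides, those choices are part of the usual care these families will receive, so the prediction would still hold.

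Could we simply be picking out young tonsillectomy patients? That might explain some of the crude gap, but it persists after adjustment for age and operation, so the screen adds information.

We can therefore conclude that a positive screen identifies children at higher risk of parent-reported behavioural worsening at 7–10 days, about 1.6 times the risk before adjustment. That reasonably supports offering their families extra advice. Since 35% of the others also worsen, everyone should get basic advice. Whether disordered breathing causes the changes, or advice reduces them, remains a separate question.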